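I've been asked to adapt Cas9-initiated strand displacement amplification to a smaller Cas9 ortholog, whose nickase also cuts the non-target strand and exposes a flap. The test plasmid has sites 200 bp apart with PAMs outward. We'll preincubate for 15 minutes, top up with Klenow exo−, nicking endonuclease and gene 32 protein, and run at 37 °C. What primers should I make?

Nothing in that sequence of additions takes the first enzyme off the DNA. An enzyme that lingers after doing its job can obstruct the next one, and an obstructed polymerase leaves a strand without its final stretch.

With the standard H840A nickase, this is probably why primers matching little more than the flap fail. First strands seem to end at the opposite Cas9's border, so only the other primer's 3′ overhang can pair, and gene 32 protein weakens its grip. I don't know whether this ortholog hangs on as tightly. If it does, short primers would make me reject a perfectly good nickase.

For standard Cas9, the overhang beyond the R-loop must have a predicted Tm above 50 °C by itself, while the flap segment's hardly matters. That figure is empirical, so here it is only my starting point. I'll fix the nicking tail and flap segment and order pairs with overhangs of 5, 15, 20, 25 and 30 bases, making sure their Tm values straddle 50 °C. I'll keep the shortest pair that gives strong specific product with Cas9 and none without.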